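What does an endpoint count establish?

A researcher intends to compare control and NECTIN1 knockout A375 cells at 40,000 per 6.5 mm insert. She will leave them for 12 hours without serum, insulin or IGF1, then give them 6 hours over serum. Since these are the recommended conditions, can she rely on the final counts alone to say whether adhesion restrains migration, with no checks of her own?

A hasty result would credit every cell underneath to the gradient, and read a tie as no restraint. The final count F includes E cells that crossed while settling, so migration is M = F − E. The difference M(knockout) − M(control) tests junctional restraint only if living controls have junctions, which F cannot show.

Her conditions do reveal the gap that sparse or immediate seeding hides in A375. She should keep them, and add spare inserts at transfer to measure E for each genotype and confirm control viability and junctions.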